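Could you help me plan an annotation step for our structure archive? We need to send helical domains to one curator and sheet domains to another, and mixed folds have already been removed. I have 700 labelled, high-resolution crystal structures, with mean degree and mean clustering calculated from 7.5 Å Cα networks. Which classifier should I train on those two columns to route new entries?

Rebuild the columns before choosing a classifier. At 7.5 Å both folds are rich in triangles, so their values overlap and entries will be misrouted. Around 5.5 Å, triangles survive mainly in helices, and the same averages become informative.

Recalculate them at cutoffs from 5.0 to 8.5 Å, keeping sequence neighbours. Use tenths of an ångström between 5 and 6, since the useful window closes by 5.0 Å. Fit a plain logistic regression at each setting and pick the best on training data. Before routing anything, check both classes on withheld families.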